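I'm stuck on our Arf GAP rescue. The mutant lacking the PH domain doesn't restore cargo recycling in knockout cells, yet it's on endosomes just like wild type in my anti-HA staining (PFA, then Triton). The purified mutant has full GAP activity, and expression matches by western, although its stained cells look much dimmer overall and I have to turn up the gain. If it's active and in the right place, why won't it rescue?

I suspect it isn't really in the right place, or at least most of it isn't. Equal expression by western but dimmer staining suggests that much of the mutant is cytosolic and washes out during fixation and Triton. Turning up the gain then makes a small endosomal remnant look like wild type. Losing a lipid-binding PH domain would fit that well.

Not every protein washes out this way, so check by imaging fluorescently tagged versions live, at low, matched expression in the knockout cells. Use identical, nonsaturating settings and mask endosomes with an independent marker, such as fluorescent transferrin. Compare their share of background-subtracted whole-cell fluorescence in 20 to 30 cells per construct across independent transfections, with free fluorescent protein as a baseline.

With your existing HA constructs, you can lyse without detergent, spin the postnuclear supernatant at 100,000 g for 45 minutes, and blot equal proportions of pellet and supernatant. A soluble shift supports poor recruitment, but a mistargeted mutant can still pellet. Check that the western used whole-cell SDS lysates, too.

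If the mutant targets poorly, force it onto endosomes with a tandem FYVE domain for early endosomes, or by inducible FKBP/FRB recruitment to your compartment. Include a GAP-dead control. Rescue would show that the PH domain mainly provides targeting.

If live targeting is normal, the dimness may reflect HA accessibility, and the next suspect is activity on membranes. PH domains in some Arf GAPs, such as ASAP1, contribute directly to catalysis there, which a soluble assay can miss. Retest with myristoylated Arf on phosphoinositide-containing liposomes. If that's normal too, look for a lost binding partner by comparative pulldown.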